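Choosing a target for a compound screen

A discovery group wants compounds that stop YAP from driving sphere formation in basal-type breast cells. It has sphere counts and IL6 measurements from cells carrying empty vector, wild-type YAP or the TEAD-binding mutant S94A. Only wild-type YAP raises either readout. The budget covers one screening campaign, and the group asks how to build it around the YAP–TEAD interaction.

The choice of TEAD needs testing before any screen is built. S94A also weakens YAP's association with serum response factor (SRF). In mammary cells, the mutation can abolish IL6 induction and sphere formation even though removing TEAD increases both. The campaign could therefore pursue the wrong protein.

Base the decision on TEAD depletion in cells expressing wild-type YAP. Knock down all expressed paralogs together, and compare vector with YAP under both control and TEAD shRNA. Confirm that CYR61 and ANKRD1 fall, since the test is otherwise uninformative. For each readout, divide the YAP-minus-vector difference under knockdown by that difference under control shRNA, checking raw values for baseline shifts.

A ratio near zero in healthy cells, reversed by shRNA-resistant TEAD, supports the proposed screen. An intermediate ratio suggests partial dependence or incomplete knockdown. A ratio near or above one argues for testing SRF before spending the budget, although residual TEAD cannot be excluded. Evidence for the SRF route is narrow, so the group should deplete SRF in its own screening line.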